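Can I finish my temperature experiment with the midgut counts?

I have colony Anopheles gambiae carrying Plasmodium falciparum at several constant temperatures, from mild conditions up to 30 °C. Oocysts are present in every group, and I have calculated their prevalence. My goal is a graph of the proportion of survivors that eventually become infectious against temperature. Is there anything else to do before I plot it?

Yes, you need the probability that an oocyst-positive mosquito ever becomes gland-positive, because heat damage continues after oocysts form. That probability is near one in mild conditions, falls sharply past 28 °C, and is roughly one in seven at 30 °C. Your midgut counts alone would inflate the hot end.

Plot oocyst prevalence multiplied by that probability at each temperature, carrying both uncertainties. The hot value is thinly supported, so preferably measure your own: dissect glands daily until prevalence stops climbing, then divide that level by oocyst prevalence.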